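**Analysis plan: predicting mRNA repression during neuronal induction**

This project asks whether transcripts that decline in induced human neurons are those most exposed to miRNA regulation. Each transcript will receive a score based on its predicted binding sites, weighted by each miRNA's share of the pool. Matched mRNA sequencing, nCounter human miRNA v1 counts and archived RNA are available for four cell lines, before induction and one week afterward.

**Establishing the weights.** Shares will be verified before scoring. The v1 assay can miss miR-124 even when it is the dominant neuronal miRNA, which would give its sites no weight and exaggerate all others. Validating high counts alone would not detect this. We will therefore run qPCR for miR-124, other expected species near background, and at least two anchors quantified well on both platforms.

**Correction.** Counts will be normalized to positive controls, and fold changes of detected miRNAs compared across platforms. For each sample, a missed species will be assigned the mean, across anchors, of anchor counts × 2^(anchor Cq − target Cq). Totals and all shares will be recalculated before transcripts are scored. Substituted values will be identified as qPCR-derived. Species that are properly tracked or confirmed scarce will keep their counts.

**Sensitivity.** The conversion assumes comparable reverse transcription, near-doubling per cycle and representative anchor probes. We will repeat the scoring with each anchor separately and treat the weights as approximate. Because evidence for the detection gap is limited, we will also run synthetic miR-124 on the panel.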